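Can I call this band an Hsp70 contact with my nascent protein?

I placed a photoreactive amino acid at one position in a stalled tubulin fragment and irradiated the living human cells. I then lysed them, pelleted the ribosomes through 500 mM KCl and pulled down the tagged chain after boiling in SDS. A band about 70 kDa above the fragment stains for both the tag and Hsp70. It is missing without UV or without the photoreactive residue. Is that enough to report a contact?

Yes. The concern with salt-washed ribosomes arises when Hsp70 merely co-purifies, because losing the 40S can uncover ribosomal sites that may pick up chaperone during preparation. Your bond formed in living cells, before any wash, from a probe within the chain itself. Sites uncovered afterward cannot explain it.

Interpret the band in the normal way. Show both blots beside your two negative controls, and state that Hsp70 contacts the stalled fragment near that position. Avoid converting band intensity into a bound fraction, since photocrosslinking captures only some contacts.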